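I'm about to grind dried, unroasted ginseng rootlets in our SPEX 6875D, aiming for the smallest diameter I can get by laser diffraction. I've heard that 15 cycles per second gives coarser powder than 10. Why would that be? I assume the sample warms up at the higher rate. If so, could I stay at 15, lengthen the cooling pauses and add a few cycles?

Expect about double the mean diameter at 15, with no recovery even if you triple the grinding time. Nobody has established why. Warming is one possibility, as are clumping of the fines and the field reversing before the impactor completes its stroke, so I wouldn't build your plan around longer pauses. Lowering the rate works whichever explanation is right. Precool for 5 minutes, then grind at 10 cycles per second for four cycles of 3 to 4 minutes, with 1-minute rests. Use that program for your rootlets, expecting a surface-weighted mean of around 15 µm.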